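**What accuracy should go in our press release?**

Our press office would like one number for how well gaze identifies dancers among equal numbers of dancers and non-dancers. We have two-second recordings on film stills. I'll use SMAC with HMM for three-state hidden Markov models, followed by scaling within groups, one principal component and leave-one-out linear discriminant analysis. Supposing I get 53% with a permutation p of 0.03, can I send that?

You could be announcing a finding that disappears on rerunning. In this film-still pipeline, the fitting seed shifts accuracy a few percentage points and changes whether weak results are significant. Permutations miss this because they refit no gaze model.

Learn scaling, component and classifier from training data only, with groups pooled. Refit all models under ten preset seeds, testing each against the same 2,000 participant-level shuffles. Report all ten. If all are significant and cluster tightly relative to their margin over 50%, send the range. If significance flips, tell the office the result is fragile and withhold the headline number.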